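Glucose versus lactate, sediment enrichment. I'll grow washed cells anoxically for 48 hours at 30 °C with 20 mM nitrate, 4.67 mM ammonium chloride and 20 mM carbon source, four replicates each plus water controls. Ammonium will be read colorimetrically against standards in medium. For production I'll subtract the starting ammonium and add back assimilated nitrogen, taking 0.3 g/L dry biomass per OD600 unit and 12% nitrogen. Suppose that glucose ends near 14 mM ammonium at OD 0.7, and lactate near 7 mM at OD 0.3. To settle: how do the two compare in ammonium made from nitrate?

I picture a washed cell arriving in this medium. After a lag, it finds plenty of carbon and nitrate, with ammonium already available for building protein. As it grows, it takes up some ammonium while nitrate reducers release more. Neither glucose nor lactate contains nitrogen, and washed cells bring little, so a rise of several millimolar must essentially come from nitrate. The cell may have stopped growing by 48 hours, but its ammonium remains in the medium, so I can still read cumulative production.

My main question is whether the assumed uptake decides the ranking. Each OD unit represents 0.036 g/L nitrogen, or about 2.6 mM. For glucose, I get 14 minus 4.67 plus 1.8, or about 11.1 mM. For lactate, I get 7 minus 4.67 plus 0.8, or about 3.1 mM. Without any correction, the values are still 9.3 and 2.3 mM, and doubling it gives 12.9 and 3.9 mM. To close the gap, the lactate cells would need to hold roughly eleven times the nitrogen I have assumed, which is implausible. Any cells that lyse late simply return nitrogen they had taken up.

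I conclude that glucose gives about 11 mM ammonium from nitrate and lactate about 3 mM, roughly 56% and 16% of the nitrate supplied. Glucose therefore yields about three and a half times as much over 48 hours at these equal molar doses, and the biomass correction does not determine that ranking.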